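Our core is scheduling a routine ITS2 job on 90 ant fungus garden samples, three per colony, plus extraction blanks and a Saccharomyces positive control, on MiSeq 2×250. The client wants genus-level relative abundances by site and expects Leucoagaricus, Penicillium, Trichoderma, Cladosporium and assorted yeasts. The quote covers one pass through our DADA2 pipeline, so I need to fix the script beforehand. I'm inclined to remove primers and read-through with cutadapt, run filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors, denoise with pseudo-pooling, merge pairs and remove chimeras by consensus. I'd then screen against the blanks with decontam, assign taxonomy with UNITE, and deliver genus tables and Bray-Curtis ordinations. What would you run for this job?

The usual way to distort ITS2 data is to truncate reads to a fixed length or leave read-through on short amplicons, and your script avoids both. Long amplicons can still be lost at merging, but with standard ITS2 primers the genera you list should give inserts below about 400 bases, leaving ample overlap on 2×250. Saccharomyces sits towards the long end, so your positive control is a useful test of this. Reads are also discarded for poor quality, so it matters whether those losses would fall evenly across genera. They need not, because quality depends partly on sequence, and reads from one fungus share the same difficult stretches. Since truncQ=2 removes very little, a genus whose reads deteriorate midway could fail maxEE or merging almost entirely, inflating all the others. I cannot tell which genera might suffer, and a clean Saccharomyces control would not clear them.

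With only one pass, I would remove bad tails before judging the reads. After cutadapt, run paired-end Trimmomatic on every sample with a conventional window such as SLIDINGWINDOW:5:20. Take the surviving pairs through your existing filter, learn errors from them, and continue as planned to the genus tables and ordinations. Trimming can cost long amplicons their overlap, so have the same script classify the trimmed forward reads and flag genera that shrink on merging. Report each sample's retention from its raw count as well.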